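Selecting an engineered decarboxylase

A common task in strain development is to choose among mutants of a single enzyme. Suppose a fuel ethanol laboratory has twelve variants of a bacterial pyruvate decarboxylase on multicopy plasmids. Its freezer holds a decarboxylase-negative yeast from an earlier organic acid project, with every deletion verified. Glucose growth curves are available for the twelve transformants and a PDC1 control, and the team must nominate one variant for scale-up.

A positive control inside a deletion strain inherits all of that strain's faults. When one of them restricts growth, variants differing many times over in activity can all equal the control. The host must therefore be tested against its unmodified ancestor.

Grow the ancestor and the host, with and without PDC1 on the vector, under identical conditions. Determine exponential rates as Δln(OD)/Δt, and express the rescued rate as a fraction of the ancestral one. Roughly two thirds can be workable if candidates separate, whereas one third with clustered candidates is suspicious. These guides rest on limited evidence, and extract assays can reveal whether tied variants really differ.

Replace a suspect host, because correcting one likely fault may achieve little. In the healthy production background, use Cas9 to delete PDC5, PDC6 and finally PDC1, retaining THI3. Propagate on ethanol and glycerol and cure the guide plasmids. Once the controls are satisfactory, rank all twelve afresh. Check ethanol yield and by-products before nominating one, and confirm its performance at the intended copy number.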